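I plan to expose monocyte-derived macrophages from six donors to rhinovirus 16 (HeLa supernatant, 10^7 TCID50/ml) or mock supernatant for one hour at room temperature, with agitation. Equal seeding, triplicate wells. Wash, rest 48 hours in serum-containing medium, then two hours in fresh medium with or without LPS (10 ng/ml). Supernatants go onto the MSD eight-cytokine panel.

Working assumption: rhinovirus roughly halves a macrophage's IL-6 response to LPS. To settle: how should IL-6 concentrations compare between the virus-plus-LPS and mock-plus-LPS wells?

I want to know what separates the virus wells from the mock wells besides their responsiveness to LPS. Cell number comes to mind first, because equal seeding only cancels if survival is similar two days later. To explain a halving by itself, the virus would have to remove about half the macrophages, and even a modest loss would exaggerate the effect somewhat. But rhinovirus 16 replicates poorly in monocyte-derived macrophages and generally causes little of the destruction seen in HeLa cells. Two hours with 10 ng/ml LPS is also a mild challenge. Loss on that scale seems unlikely, although an endpoint viability reading would document it.

Next I wonder whether the virus wells bring extra IL-6 of their own. Both groups share the room-temperature handling and HeLa medium, but only one has virus and products of infected cells. The inoculum is washed away, however, and the change to fresh medium removes what accumulated over 48 hours. Only continuing secretion during the final two hours counts. To hide the suppression, that would have to approach half the mock LPS response, which is unlikely so long after a largely abortive infection. The wells without LPS measure it directly.

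Finally, I consider whether the assay preserves the ratio. Two hours is early for IL-6, but I would roughly expect tens to hundreds of pg/ml, perhaps more, well above the MSD detection limit. Both groups are in the same fresh medium, so matrix effects should cancel, and any sample above the standard curve can be diluted.

On the working assumption, I expect IL-6 in the virus-plus-LPS wells to be roughly half that in the same donor's mock-plus-LPS wells, with both above their unstimulated controls. Absolute concentrations will vary considerably between donors, so the within-donor ratio is the comparison I would use.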